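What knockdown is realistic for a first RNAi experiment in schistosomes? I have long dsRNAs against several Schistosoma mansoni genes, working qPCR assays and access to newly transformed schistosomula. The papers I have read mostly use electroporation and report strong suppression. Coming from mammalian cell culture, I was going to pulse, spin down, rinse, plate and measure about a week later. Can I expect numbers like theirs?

Keep dsRNA in the culture medium until you harvest. Use 30 µg/ml for six days, with approximately 400 worms in 1 ml of Basch Medium 169 supplemented with 5% serum. You can skip the pulse.

Then reread those papers to see whether anyone washed the worms. If the entire cuvette went into the well, the reported effect includes days of soaking. That exposure is the main source of silencing in fresh schistosomula, whose guts take in material within about 90 minutes, although ingestion hasn't been proved to be the route.

Your rinse would leave you with something like 0–15% knockdown for gut targets and 50% for tegument targets. Simply bathing the worms generally gives better than 75% for both, and 40–75% for other tissues.

Reports across labs are mixed, so verify this by splitting a batch between your plan and a soak, with a nontargeting dsRNA control for each. If you move to adults, older larvae, siRNA or another pulse setting, test again, as electroporation may matter more.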